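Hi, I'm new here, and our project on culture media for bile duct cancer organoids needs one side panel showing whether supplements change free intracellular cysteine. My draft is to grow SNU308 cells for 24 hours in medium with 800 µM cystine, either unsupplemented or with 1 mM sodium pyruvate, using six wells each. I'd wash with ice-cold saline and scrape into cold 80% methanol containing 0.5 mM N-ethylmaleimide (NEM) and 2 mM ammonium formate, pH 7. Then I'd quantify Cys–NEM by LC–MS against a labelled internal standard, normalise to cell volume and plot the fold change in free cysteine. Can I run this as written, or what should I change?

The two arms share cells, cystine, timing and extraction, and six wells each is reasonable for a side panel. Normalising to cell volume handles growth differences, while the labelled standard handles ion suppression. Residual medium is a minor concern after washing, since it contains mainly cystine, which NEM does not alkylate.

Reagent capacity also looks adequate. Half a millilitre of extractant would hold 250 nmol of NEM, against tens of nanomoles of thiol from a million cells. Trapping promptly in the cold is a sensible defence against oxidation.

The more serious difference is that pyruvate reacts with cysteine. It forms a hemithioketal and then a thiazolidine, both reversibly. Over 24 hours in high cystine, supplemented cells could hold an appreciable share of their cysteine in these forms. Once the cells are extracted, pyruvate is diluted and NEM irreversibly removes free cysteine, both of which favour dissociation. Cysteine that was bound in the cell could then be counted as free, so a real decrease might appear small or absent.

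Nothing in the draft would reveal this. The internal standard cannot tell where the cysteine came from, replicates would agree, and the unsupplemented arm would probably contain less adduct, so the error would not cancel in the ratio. Is there a signal that depends on free cysteine in the cell but cannot re-equilibrate in the tube? The thiazolidine will not do, since it reports the bound pool, and uncapped cysteine can both oxidise and exchange with its adducts. An irreversible product formed during culture would avoid both problems.

Reasoning stops at that description. That cold, dilute NEM can erase the difference, and that suitable products exist, are experimental findings. In cystine-rich cells, cysteine reacts with triose phosphates to give two stable conjugates, 1DC and 3GC, which tend to decline when pyruvate sequesters it. Comparing plain and NEM extracts from a few wells would expose the masking. The conjugates remain an indirect measure, dependent also on glycolysis and supported in only a narrow range of cells.

I would not run it as written, because Cys–NEM reflects total available cysteine and will probably hide a decrease. Use NEM-free 80% methanol and report fold changes in 1DC and 3GC as free-cysteine surrogates. Identify them against standards, and measure their triose phosphate precursors in the same extracts.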